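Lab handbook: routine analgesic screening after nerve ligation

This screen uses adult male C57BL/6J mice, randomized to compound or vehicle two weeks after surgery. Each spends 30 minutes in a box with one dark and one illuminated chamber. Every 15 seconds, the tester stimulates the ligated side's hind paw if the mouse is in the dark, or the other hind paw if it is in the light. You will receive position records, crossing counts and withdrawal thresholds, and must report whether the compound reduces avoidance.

In mixed-sex cohorts, this task can work in males yet fail in females, so that a combined average understates the drug's effect. Such cohorts need their controls validated sex by sex before pooling. Every mouse in this screen is male, so that dilution cannot occur. Run the ordinary two-group analysis.

1. Divide each record into six five-minute periods and plot percent time in light for each animal. Separate periods show when behavior changes, whereas running totals carry early behavior into every later point.

2. Subtract the opening period's percentage from the closing period's. Mice differ in their initial liking for the dark, and this shift measures the change from that starting point.

3. Fit a mixed model with treatment, period and their interaction, with mouse as a random effect. This accounts for repeated readings from the same animal. No sex term is needed.

4. Make the usual control check. Vehicle mice should spend most of the session in the dark while gradually leaving it. Look at the average shift, its confidence interval and how many animals increase, because the compound needs some avoidance to act on.

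5. Once the controls pass, report the compound group's mean shift minus the vehicle group's, with a confidence interval. This is the main result, and a negative difference means less avoidance. Finding a significant rise in only one group does not show that the groups differ. A wide interval leaves room for a substantial effect.

6. Review crossings, because a sedated mouse may simply stay put. Interpret them cautiously, since they can also vary with time in light.

7. Present withdrawal thresholds alongside, because a mouse may avoid less when its paw is less sensitive.

State the conclusion as applying to male mice.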